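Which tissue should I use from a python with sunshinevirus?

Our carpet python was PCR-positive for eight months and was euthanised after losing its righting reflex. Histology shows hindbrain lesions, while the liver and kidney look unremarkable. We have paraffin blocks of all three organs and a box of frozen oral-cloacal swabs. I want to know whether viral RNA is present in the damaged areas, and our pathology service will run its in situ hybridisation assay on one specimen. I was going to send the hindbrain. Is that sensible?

Yes, send the hindbrain.

Following the lesions causes trouble when you need to grow virus from a python that has been infected for months. At that stage, even a clearly damaged brain tends to yield nothing in culture. For that job you would use filtered fluid from the oral-cloacal swab with the highest qPCR load, followed by pooled liver and kidney.

Your assay, however, is in situ hybridisation. It detects RNA where it lies in a section, so nothing has to grow, and poor recovery in culture is no reason to change specimens. Your question is also about the lesions themselves, which neither a swab nor a kidney can speak for.

Choose the block with the clearest lesions and request adjacent sections for routine staining and hybridisation, so that you can match any signal to the damage. Include known positive material, uninfected python brain, a negative control probe and a check on RNA preservation. Specific signal in the damaged areas would answer your question, although its absence would not exclude infection elsewhere in the snake.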